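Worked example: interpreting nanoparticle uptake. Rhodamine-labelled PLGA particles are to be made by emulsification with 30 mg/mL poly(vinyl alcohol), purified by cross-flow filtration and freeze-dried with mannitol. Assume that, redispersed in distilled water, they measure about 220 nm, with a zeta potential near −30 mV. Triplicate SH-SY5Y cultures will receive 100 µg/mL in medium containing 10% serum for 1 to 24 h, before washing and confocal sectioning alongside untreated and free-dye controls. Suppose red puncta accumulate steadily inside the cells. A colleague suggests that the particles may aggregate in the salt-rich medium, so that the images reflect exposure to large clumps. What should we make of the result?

Let's follow the particles from the emulsion to the image. They form in plenty of poly(vinyl alcohol), and filtration removes the free polymer while leaving a firmly attached surface layer. They are then dried with mannitol and redisperse at 220 nm, so we know that drying hasn't left them badly clumped.

Next we put them in medium, where our colleague has a fair point: salt screens charge, so the −30 mV measured in water offers much less protection. If charge were all that kept them apart, they could aggregate. But the hydrated PVA layer provides a steric barrier that physiological salt doesn't remove, and adsorbed serum proteins generally help too. To change our reading, a substantial share of the dose would have to form micron-sized clumps and settle on the cells. That is unlikely for these particles at 100 µg/mL in 10% serum. Sizing them in complete medium at 0 and 24 h, against a medium-only blank, would check it easily.

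Now we follow the dye, which could leave the particles if it isn't covalently attached. Released rhodamine can stain cells, including their organelles, so we compare with the free-dye control. For leakage to explain the result, free dye would have to reproduce the punctate pattern and its steady build-up, and nothing given suggests that it does.

At the last step, washing removes loose particles and confocal sectioning distinguishes the interior from the surface. Endosomes gather many particles together, so large, bright puncta don't imply that clumps arrived from outside.

We should read the result as progressive uptake of largely dispersed nanoparticles, most likely by endocytosis into endosomes and lysosomes. Aggregation in the medium is an unlikely explanation and gives us no good reason to change that interpretation.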